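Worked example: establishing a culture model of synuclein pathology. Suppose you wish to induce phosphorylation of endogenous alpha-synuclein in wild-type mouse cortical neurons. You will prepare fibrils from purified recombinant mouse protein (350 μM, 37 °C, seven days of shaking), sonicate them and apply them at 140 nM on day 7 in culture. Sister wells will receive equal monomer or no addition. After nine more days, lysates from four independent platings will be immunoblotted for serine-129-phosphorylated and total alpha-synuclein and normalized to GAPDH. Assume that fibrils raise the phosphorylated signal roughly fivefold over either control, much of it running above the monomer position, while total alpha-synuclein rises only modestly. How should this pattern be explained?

Start with where the phosphorylated signal comes from. Bacterially expressed synuclein carries no phosphate on serine 129, so the modification must have occurred in the culture. Could the neurons simply be phosphorylating the added fibrils? Internalized seeds are largely trimmed or degraded, often losing the C-terminal region containing this residue, so they should contribute little after nine days. Endogenous protein, meanwhile, is continually supplied. The monomer control shows that adding the same amount of unassembled protein is insufficient.

Sonication creates short fibrils with many ends, which recruit the neurons' own synuclein. Normally only a small fraction is phosphorylated, whereas aggregated synuclein is heavily phosphorylated. Converting part of the pool can therefore raise that signal fivefold with little change in the total, whose modest rise may include residual seeds. The slower bands fit SDS-resistant assemblies and ubiquitinated forms.

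The pattern is best explained by seeded aggregation: the fibrils have templated endogenous alpha-synuclein into phosphorylated, higher-molecular-weight species, as the model was intended to do.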